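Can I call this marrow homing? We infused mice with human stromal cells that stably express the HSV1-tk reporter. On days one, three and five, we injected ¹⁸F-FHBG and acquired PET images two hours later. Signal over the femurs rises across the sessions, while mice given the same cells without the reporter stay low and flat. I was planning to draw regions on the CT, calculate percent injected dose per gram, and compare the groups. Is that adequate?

Yes, go ahead with that analysis. Rising skeletal signal is suspect when cells have been preloaded with a radiometal, as with ⁸⁹Zr-oxine or ⁶⁸Ga-oxine. Dying cells then release metal that circulates and deposits in bone, and the animals need a chelator from before infusion until the last scan.

Your cells carry a reporter gene, and you inject a fresh fluorine-18 tracer for each session. There is no radiometal to escape, so deferoxamine or deferiprone would have nothing relevant to clear. Trapping FHBG requires active reporter enzyme, and with a half-life of about 110 minutes, each dose has decayed before the next session.

Draw the femoral regions consistently on CT, correct for decay, and divide activity per gram by injected activity, multiplying by 100. Keep the uptake time fixed, and compare with your reporter-negative mice, which account for nonspecific tracer uptake. Avoid spillover from the gut and bladder. An excess over those controls supports the presence of reporter-expressing cells in the femur, though an increase could reflect either arrival or local growth.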